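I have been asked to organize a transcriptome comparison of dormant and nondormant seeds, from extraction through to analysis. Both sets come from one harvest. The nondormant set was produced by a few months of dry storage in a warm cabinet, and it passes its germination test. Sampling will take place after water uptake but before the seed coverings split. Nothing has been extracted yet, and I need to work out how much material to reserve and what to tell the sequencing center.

I will plan for two levels of RNA quality, with the afterripened seeds about two RIN units below the dormant ones. Their good germination makes it tempting to expect equal quality, but seeds can stay viable while their RNA loses integrity, and early water uptake need not restore it. Storage damage and the breakdown of stored transcripts are both plausible reasons, though neither is established.

First, I need a pilot from each set. If dormant RNA scores 8 to 9, my working guess for the other set is 6 to 7. That guess has a thin basis, and species, duration, temperature and moisture could all shift it.

Second comes the conversation that matters most. The center must agree in advance to take RINs near 6 and to use one suitable library protocol for both sets. An automatic limit of 7 could wipe out half my design.

Third, each extraction batch will contain both sets. If the fully germinable seeds repeatedly score lower while the dormant controls look good, I will attribute that to treatment and save my material. Falling controls, inconsistent replicates or values much lower than 6 would call for troubleshooting.

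Fourth, I will reserve enough seeds for another incubation, lasting several days and too cold to permit germination. I cannot just correct for RIN in the model, because it moves with dormancy status and the correction could take real differences away. Another low-RIN group lets me ask whether poor integrity alone produces the pattern.

Fifth, when the reads arrive, I will examine how many genes are expressed, which transcripts dominate and how samples cluster. Similar counts and dominant transcripts, with only one afterripened group far from the rest, would be reassuring, although it would not clear every transcript of bias.

Finally, if fermentation and respiratory genes rise, my report will offer recovery from storage as an alternative to dormancy release.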